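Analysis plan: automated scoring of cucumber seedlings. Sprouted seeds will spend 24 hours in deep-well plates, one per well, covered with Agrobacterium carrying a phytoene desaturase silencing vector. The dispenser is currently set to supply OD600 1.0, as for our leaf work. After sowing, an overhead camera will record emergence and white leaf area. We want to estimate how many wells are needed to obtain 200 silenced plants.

After many hours of seed exposure, silencing frequency often peaks at a low bacterial density, so OD600 1.0 could understate the attainable yield severalfold. We will therefore dispense 0.2, 0.4, 0.6, 0.8 and 1.0 across replicate plates, holding soak time constant and omitting vacuum and surfactant. Matching empty-vector wells will reveal pallor caused by inoculation itself. For each density, yield is usable silenced seedlings divided by seeds treated. The wells required equal 200 divided by the best yield. We expect a peak near 0.4, although that is unconfirmed for cucumber.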